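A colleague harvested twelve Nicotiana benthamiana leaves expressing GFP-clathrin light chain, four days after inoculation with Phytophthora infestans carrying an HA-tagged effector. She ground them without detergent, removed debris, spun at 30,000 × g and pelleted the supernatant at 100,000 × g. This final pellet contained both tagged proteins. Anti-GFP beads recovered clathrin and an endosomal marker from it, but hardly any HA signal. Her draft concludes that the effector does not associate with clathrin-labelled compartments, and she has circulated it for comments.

The conclusion is premature, because the most promising fraction was never put on beads. Effectors in this system tend to co-purify from the 30,000 × g pellet, and only faintly from the one she used. Plants uncoat their vesicles slowly, so the loaded, clathrin-bearing structures are probably larger than she assumed.

Her input blot offers no reassurance, since that effector may sit in unrelated vesicles. The endosomal marker is also expected from either pellet.

She should repeat the preparation, resuspend the 30,000 × g pellet without detergent and make it the main anti-GFP capture. The faster pellet should be processed alongside, because the evidence for the preference is slim and her effector may differ. With eluates matched for starting tissue, she should compare total HA and HA per unit of captured clathrin. Separate leaves expressing GFP-tagged Ara6 would provide a second bait.

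A positive result will be credible if capture removes an HA-tagged extracellular control and chloroplast, Golgi and ER markers. Effector expressed in the cytoplasm without its signal peptide should also bind a known partner but neither bait.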